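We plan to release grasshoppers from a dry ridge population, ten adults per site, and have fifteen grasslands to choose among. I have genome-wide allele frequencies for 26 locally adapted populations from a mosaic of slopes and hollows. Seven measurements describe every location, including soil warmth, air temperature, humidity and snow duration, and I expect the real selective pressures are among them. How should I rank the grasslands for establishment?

Use geometric genomic offset, giving each measurement its own latent factor mixed model. Fitting seven correlated predictors together on 26 populations yields shaky coefficients, sometimes predicting worse than simple environmental distance. Separate models double-count, but that often costs less.

Standardize the measurements, transform the grasslands likewise, and take the factor number from a genetic PCA. Join the seven effect vectors as columns of B. For L SNPs and ridge-to-grassland differences d, rank by dᵀBᵀBd/L, smallest first. This advice rests on simulations, so see whether your favorites hold when each population is left out.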